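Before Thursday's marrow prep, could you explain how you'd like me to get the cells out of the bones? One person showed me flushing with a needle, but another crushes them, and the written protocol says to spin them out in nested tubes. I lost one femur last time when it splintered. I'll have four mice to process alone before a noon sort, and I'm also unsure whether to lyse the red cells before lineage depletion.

Spin them out, as the protocol says. It's the quickest way to process four mice alone and avoids splitting bones with a needle.

Pierce the bottom of a 0.5 mL tube with an 18G needle and nest it in a 1.5 mL tube containing 100 µL of cold PBS with 2% FCS and 2 mM EDTA. Clean the femurs and tibias, snip off just the knee ends, and load one mouse's bones per tube, cut ends down. Spin at 10,000 g for 15 seconds. The bones should turn white, so recut and respin any that stay red. Resuspend promptly, filter at 70 µm and keep on ice.

Dislocating the hip rather than pulling on the shaft helps prevent splintering. If a bone does break, spin the pieces or gently crush them in buffer. Crushing is better for maximum yield from hips and spine, but adds debris. Flushing with a 25G needle is fine for a few bones.

I'd skip lysis unless your depletion kit calls for it, since Ter119 in the cocktail removes red cells. If you need it, use 1 mL of ACK per mouse for one minute, then dilute tenfold and wash.

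Prepare tubes on Wednesday and start by 7:30, allowing about 90 minutes for harvesting, an hour for depletion and an hour for staining.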